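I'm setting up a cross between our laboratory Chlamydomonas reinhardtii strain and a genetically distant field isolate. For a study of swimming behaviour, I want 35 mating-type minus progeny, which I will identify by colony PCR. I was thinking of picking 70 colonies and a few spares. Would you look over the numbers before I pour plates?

Your colonies will be the meiotic products that survive, and these need not split evenly. In the fungus Trichoderma reesei, RutC30 crossed with A2 yields only about one quarter MAT1-2. Whether your algae are skewed is unknown, but their divergence warrants a pilot.

Pick every germling from a few plates, and type about 100 alongside both parents. Compute the minus fraction's 95% binomial interval. Adopt the observed fraction if the interval excludes one half, and the lower bound otherwise. Divide 35 by that figure, add a sampling allowance, and pick that many.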